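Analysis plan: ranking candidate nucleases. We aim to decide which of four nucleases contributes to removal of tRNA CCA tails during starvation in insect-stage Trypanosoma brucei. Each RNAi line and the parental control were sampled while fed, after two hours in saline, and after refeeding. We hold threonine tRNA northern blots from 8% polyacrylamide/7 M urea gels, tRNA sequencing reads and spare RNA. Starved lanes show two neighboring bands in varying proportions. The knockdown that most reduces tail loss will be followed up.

Most analysts would begin by scoring the faster band as trimmed. Here that would invert the ranking, because CCA-less threonine tRNA runs just above the intact form on these gels. A knockdown that protected tails would appear to increase their loss. We will therefore establish band identity before comparing lines.

1. We will deacylate starved RNA and perform splint ligation that requires a complete tail, with fed RNA as a positive control. The band that shifts will be scored as intact, and we expect it to be the lower one.
2. We will check that the other band persists after deacylation and is negative with leader and trailer probes.
3. We will count complete, partial and missing tails, using references with CCA appended because the genome does not encode it. Tailless reads should follow the upper band through starvation and refeeding, although library bias prevents an exact match.
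4. If these checks agree, we will calculate trimmed / (trimmed + intact), omitting tRNA halves, and rank knockdowns by the reduction relative to the starved control. Any disagreement will be resolved before ranking.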